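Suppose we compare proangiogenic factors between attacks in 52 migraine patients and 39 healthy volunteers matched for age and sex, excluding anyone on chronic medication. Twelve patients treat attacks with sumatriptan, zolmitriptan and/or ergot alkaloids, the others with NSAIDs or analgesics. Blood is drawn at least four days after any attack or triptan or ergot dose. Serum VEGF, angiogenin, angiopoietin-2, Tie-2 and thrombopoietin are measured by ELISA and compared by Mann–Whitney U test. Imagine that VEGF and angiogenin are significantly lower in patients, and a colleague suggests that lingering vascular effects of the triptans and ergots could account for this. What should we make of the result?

For our colleague to be right, the drugs would have to keep these proteins suppressed for at least four days, and do so in enough patients to shift the whole group.

The timing is against this. Sumatriptan and zolmitriptan have half-lives of roughly two to three hours, so 96 hours amounts to more than 30 half-lives and leaves essentially none. Ergots are eliminated more slowly and can constrict vessels for a day or more, but after occasional doses that effect should also have largely faded by day four. Daily users, in whom persistent effects would be more plausible, were excluded along with everyone else on chronic medication.

The numbers are against it too. Only 12 of the 52 patients take these drugs, and the Mann–Whitney test works on ranks, so a few extremely low values have limited influence. If the other 40 resembled the controls, those 12 would need to cluster near the bottom for both proteins, which demands a large effect from drugs that have long since cleared. We can readily show the comparison for the 40 alone, and should expect a similar difference with slightly less precision.

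Lingering triptan or ergot action is therefore not a credible explanation. We should report that serum VEGF and angiogenin are lower between attacks in these migraine patients than in matched healthy volunteers, as an association with migraine.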